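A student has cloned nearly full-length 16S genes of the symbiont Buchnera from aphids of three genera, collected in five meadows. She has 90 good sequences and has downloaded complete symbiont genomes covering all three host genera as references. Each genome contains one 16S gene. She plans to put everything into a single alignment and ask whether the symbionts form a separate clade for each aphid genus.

The right analysis follows from what a clone represents. PCR copies the 16S genes in an extract, and cloning captures one product molecule. Each tip on the tree therefore stands for one gene copy.

Two tips can differ, apart from technical errors, because they come from different bacteria or from different loci within one bacterium. The second possibility matters in Endozoicomonas, whose genomes can hold divergent copies. If a copy resembles its counterpart in another strain more than its neighbors in the same genome, one symbiont lands in several clades. Uneven sampling of those copies can then imitate host specificity. In that case, both clones and references must be classified by copy type and analyzed one type at a time.

These Buchnera genomes each contain one 16S gene. There is no second locus to sample, so real sequence differences are differences between bacteria. The student's pooled alignment is appropriate, and she can proceed as planned.

1. She trims vector and primer sequence and confirms that chimeras have been removed.

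2. She aligns all clones and references with related outgroups, then inspects poorly aligned regions.

3. She infers a maximum-likelihood tree, for example under GTR with gamma-distributed rates, with 1,000 bootstraps.

4. She checks its resolution against a bootstrapped parsimony tree and a converged Bayesian analysis, keeping the clades common to all three. A single gene may resolve some branches poorly, whatever its copy number.

5. She labels the tips by aphid genus and meadow, and looks for retained clades confined to one genus but drawn from several individuals and sites.

Such clades support specificity at the level of these host groups. Agreement among methods cannot exclude a bias they share, and separating the symbionts of very closely related aphids may require genomes.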